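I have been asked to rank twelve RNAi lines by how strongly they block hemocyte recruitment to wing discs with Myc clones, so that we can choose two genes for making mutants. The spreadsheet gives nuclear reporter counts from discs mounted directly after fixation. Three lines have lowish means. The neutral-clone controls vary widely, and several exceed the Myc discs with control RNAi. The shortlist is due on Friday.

I cannot rank suppression of an effect that the controls do not show. These discs were never washed, so each count includes an erratic load of loose hemocytes. My three low lines could simply have picked up fewer.

Recruited cells seem to cling harder, which lets me select for them. I will fix fresh neutral and Myc discs in 4% paraformaldehyde for 30 minutes at room temperature, then count after each of zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. I want the point where neutral discs are uniformly low and Myc discs still hold cells, likely three or four washes. Losing more from one genotype feels like bias, but it is the readout itself. Harsh washing would strip everything and make every line resemble a suppressor.

Not every lab sees this separation, so my curve must show it first. Then I will recount all twelve lines under one recorded protocol, rank them by wash-resistant hemocytes per disc, and check whether the hits also have fewer large, flattened hemocyte nuclei. The shortlist has to wait.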